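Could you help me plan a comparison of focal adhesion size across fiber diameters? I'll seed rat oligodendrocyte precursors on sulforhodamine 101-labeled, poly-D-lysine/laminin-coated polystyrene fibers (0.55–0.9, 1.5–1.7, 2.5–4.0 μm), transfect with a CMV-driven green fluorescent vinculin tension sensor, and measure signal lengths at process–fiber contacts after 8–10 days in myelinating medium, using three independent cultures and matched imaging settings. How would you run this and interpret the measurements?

A vinculin tension sensor is vinculin with a fluorescent module inserted between its head and tail. The head still binds talin, so the protein gathers at integrin adhesions much as native vinculin does. Could it misrepresent their size? High expression raises diffuse background and can enlarge adhesions somewhat, but the same construct is used on every diameter, so this should shift all groups similarly. Signal length is a reasonable measure for your comparison.

Run all three fiber classes from each culture, with the same coating, transfection and imaging day. Choose low-to-moderate expressers with oligodendrocyte morphology, using one brightness window throughout. Collect unsaturated confocal z-stacks, acquiring the green and red channels sequentially, and use the sulforhodamine signal to locate contacts and measure local fiber diameter.

Segment discrete green patches with one automated rule based on enrichment over the adjacent process. Measure their lengths in three dimensions, since a flat projection shortens patches that curve around a fiber. Treat anything below roughly 0.25–0.3 μm laterally as unresolved, and remember that resolution in depth is poorer. About 15–20 cells per class per culture is a sensible starting point.

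Summarize lengths per cell and compare classes with culture as a blocking factor, plotting each culture's means alongside the distributions. If lengths rise with diameter in all three cultures, you can conclude that thicker fibers support longer vinculin-containing adhesions, and the reverse if they fall. Length reports adhesion size, while tension would come from the sensor's FRET readout.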